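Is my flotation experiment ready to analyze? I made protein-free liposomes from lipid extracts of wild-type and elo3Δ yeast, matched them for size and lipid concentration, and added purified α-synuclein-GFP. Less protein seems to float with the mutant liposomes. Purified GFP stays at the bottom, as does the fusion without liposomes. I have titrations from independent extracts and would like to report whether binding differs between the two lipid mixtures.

Yes, go ahead. An extra control is needed when α-synuclein is overexpressed in living cells with disrupted sphingolipid synthesis. There, even harmless membrane-anchored GFP can form puncta and impair growth, so claims of specificity require that comparison. You added purified protein to liposomes, which leaves no cellular trafficking to go wrong, and your controls suit your question. Divide floated protein by total protein, plot that fraction against lipid concentration, and compare the curves across your independent extracts. A reproducibly lower curve supports weaker binding to the mutant lipid mixture.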